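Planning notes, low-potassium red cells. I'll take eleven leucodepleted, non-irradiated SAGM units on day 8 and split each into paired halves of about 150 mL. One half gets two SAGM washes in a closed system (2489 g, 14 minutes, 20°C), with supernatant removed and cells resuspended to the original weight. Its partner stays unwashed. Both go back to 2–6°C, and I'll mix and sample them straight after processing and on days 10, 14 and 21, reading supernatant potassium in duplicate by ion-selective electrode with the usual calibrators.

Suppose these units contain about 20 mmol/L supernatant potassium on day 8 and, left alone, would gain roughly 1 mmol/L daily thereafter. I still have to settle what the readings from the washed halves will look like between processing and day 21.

Two washes should remove about 90% or more of the extracellular potassium, leaving roughly 1–2 mmol/L. The sodium pump stays largely inactive at 2–6°C, so leakage will continue. Resuspending to the original weight keeps the supernatant volume similar, so the rise should be near 1 mmol/L daily, perhaps a little faster given the restored gradient.

Could damage from spinning add much? At about 60% haematocrit and roughly 90 mmol/L potassium in the cells, each 0.1% haemolysis adds only about 0.14 mmol/L. Even an extra 0.5%, which would be substantial for routine washing, adds under 1 mmol/L. That is small beside thirteen days of ordinary leakage and doesn't change the forecast.

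The washed halves should therefore read roughly 1–2 mmol/L after processing, 3–5 on day 10, 7–9 on day 14 and 14–18 on day 21, against about 20, 22, 26 and 33 in their partners. They will climb steadily but stay around 15–19 mmol/L below the unwashed halves throughout.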